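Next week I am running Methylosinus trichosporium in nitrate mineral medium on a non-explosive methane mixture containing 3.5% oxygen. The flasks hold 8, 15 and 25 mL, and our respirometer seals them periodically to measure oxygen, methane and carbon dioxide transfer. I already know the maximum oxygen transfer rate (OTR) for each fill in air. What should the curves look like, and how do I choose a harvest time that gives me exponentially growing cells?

Most people would first draw an exponential that stops abruptly at the transfer ceiling, and harvest just before it. With your gas, expect a shoulder lasting hours, so those cells would already have slowed.

Transfer follows OTR = kLa × (C* − C), where kLa is the transfer coefficient, C is dissolved oxygen and C* is its saturation value. Headspace oxygen falls during closures and as respiration increases, lowering C*. This is a likely but unproven contributor, and the cells' oxygen affinity may also matter.

1. Multiply each air maximum by 3.5/21. Sketch a gradual approach to a plateau slightly below that.
2. Estimate fractional loss per closure as OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume), in consistent units. Check the raw readings for drift too, since small dips do not guarantee a corner.
3. Most importantly, fit and harvest only while ln(OTR) rises linearly with time.
4. Confirm that larger fills bend earlier and plateau lower.
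5. Before blaming the medium, vary nitrate and see whether the bend moves.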